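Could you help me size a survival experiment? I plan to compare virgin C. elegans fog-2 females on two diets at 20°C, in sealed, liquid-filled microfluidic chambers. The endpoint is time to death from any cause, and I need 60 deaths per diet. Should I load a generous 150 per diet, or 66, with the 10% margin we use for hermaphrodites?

Most people would fear that virgins will wander off and dry out, but your chambers offer no dry surface.

The more interesting issue is that your margin comes from another kind of animal. An inherited allowance assumes inherited hazards, and falls short when the new subjects have additional ways of dropping out. On plates, over half of virgin fog-2 females can rupture through the vulva, and brief mating can substitute a similar loss from internal hatching. Labs report mixed results, so someone counting only deaths from old age should budget for 40–45% retention and verify it.

You, however, count every death. Your females may well rupture, but each will still supply a date of death, and any effect of diet on rupture belongs in your answer. The margin need cover only animals whose fate you cannot record. Load 66 per diet and analyse survival as usual.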